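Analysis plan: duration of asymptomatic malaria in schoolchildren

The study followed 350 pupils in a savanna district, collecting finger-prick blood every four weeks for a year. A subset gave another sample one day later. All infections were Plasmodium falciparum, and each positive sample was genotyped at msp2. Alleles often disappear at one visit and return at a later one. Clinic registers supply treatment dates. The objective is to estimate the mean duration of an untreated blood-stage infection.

The species is falciparum, which forms no dormant liver stages and does not relapse. In vivax cohorts typed at one locus, a model can split a long infection into short episodes joined by same-genotype relapses, making the estimate a probable lower bound. Neither this parasite nor our model has that route, so we will use the standard fit and interpretation.

1. We will build a detection history for each allele in each pupil. An allele that returns after a gap may reflect missed detection or a new inoculation, and the model will weigh those explanations.

2. The model will include genotype-specific acquisition rates, a per-sample detection probability, and Weibull durations with mean d, shape k and scale d/Γ(1+1/k). It will contain no relapse or liver-clearance terms.

3. The samples collected one day apart will determine the detectability prior, for which 0.7 is a rough starting point. This input deserves particular care because it governs how readily an infection is carried across a negative visit.

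4. Infection times, clearance times and parameters will be sampled jointly by MCMC, and convergence will be checked across chains. Recorded treatment and subsequent prophylaxis will be represented so that drug cures are not counted as natural clearance.

5. As routine validation, we will simulate the schedule over a range of durations, shapes and detectabilities, refit with the same priors, and compare estimates with true values. Falciparum duration is generally recovered, although low detectability or a small k can pull it downward. We will also refit using alternate visits.

6. Provided these checks are satisfactory, we will report the posterior mean of d and its 95% credible interval as an ordinary two-sided estimate of the duration detectable by genotyping.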